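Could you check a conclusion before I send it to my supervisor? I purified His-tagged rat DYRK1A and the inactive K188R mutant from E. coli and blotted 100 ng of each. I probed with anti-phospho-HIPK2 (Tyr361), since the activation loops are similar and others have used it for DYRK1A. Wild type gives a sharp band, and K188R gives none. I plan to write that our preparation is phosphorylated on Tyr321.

Write "tyrosine autophosphorylation" for now. That antibody also recognizes bacterially expressed DYRK1A-Y321F, despite the similar loops and its published use. K188R loses autophosphorylation everywhere, so its empty lane cannot identify a residue.

To test the assignment, express Y321F alongside your two proteins and probe equal amounts with your antibody, general anti-phosphotyrosine and anti-His. If Y321F keeps the band, the antibody is not site-specific. If it loses the band but still autophosphorylates elsewhere, naming Tyr321 is reasonable. Otherwise, map the site by tandem mass spectrometry before naming it.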